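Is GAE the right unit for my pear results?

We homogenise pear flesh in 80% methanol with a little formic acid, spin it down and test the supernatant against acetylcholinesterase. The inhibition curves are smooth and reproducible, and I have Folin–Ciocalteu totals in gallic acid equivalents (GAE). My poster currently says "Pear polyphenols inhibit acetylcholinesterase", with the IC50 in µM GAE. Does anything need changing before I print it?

Best answer: Either write "pear extract" or check for protein first. Apple flesh extracted this way retains thaumatin-like protein, and that protein fraction inhibits both acetylcholinesterase and monoamine oxidase A. Expressing the dose in GAE does not establish what caused the inhibition. The evidence is limited to one apple cultivar in vitro, so pear needs its own check.

Load extract equivalent to 20–35 mg of flesh on a reducing 15% SDS-PAGE gel, beside sample buffer alone, and stain with Coomassie. The apple protein runs near 33 kDa, but inspect the whole lane. Identifying a band takes mass spectrometry.

If you see protein, separate it on Superdex 75 under non-denaturing conditions. Collect well past one column volume, since polyphenols cling to the resin. Release the last pool with 1 mL of 1 M NaOH and neutralise it immediately. Confirm that the phenolic pools lack the band and remeasure their GAE.

Then assay crude extract, protein and phenolic pools against matched blanks, quoting protein potency in protein units and phenolic potency in GAE.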